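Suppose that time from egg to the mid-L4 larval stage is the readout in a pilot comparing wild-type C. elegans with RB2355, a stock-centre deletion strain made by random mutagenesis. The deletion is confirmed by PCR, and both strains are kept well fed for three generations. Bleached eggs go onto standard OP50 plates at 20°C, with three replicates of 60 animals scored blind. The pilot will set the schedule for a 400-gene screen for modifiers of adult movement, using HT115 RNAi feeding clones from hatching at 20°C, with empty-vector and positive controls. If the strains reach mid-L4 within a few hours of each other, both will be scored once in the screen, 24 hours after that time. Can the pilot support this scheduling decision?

I need the pilot to tell me whether both strains will be adults of comparable age when the screen is scored. Three replicates of 60 should reveal a difference of a few hours, blinding limits staging bias, and three well-fed generations deal with recent starvation. Individual RNAi clones may delay development, but that is a matter for interpreting hits, whereas a baseline delay would affect all 400 comparisons.

Does the baseline transfer? The temperature matches, but the food does not. OP50 is an E. coli B derivative and HT115 is a K-12 derivative, and they differ in nutrient supply, including vitamin B12, in ways that can alter growth rate. RNAi plates also normally contain IPTG and antibiotic. An equal shift in both strains would merely move the clock, but I have no evidence that it would be equal. PCR confirms the deletion without excluding other lesions from random mutagenesis, and either could make a nutrient limiting on one diet but not the other.

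Egg to mid-L4 takes roughly 50 hours at 20°C, so a strain-specific slowdown of 10 to 20% would open a gap of 5 to 10 hours. At 24 hours after mid-L4, animals are well under a day past the final moult, so that gap would be a large part of their adult life, while size, egg laying and movement are still changing. The empty-vector controls would show a movement difference, but a single scoring could not separate age from genotype, and the screen would already have been run. This delay is only a risk, but more replicates on OP50 cannot exclude it.

The pilot as designed cannot support the schedule. I will run it instead on HT115 carrying empty vector, on the screen's RNAi plates, and adopt the single scoring time if the strains reach mid-L4 within a few hours of each other there.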